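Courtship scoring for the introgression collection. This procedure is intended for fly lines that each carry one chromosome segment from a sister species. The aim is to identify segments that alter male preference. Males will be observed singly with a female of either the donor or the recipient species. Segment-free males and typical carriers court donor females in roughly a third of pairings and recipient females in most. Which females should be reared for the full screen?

A target female can reveal a preference shift only if some males will court her. Hybrid males with a simulans X and a melanogaster X fragment reject melanogaster females even when shifted, which is why F1 females are useful there.

1. Rear the two pure species as usual. Donor females already attract appreciable courtship here, so changes can register.
2. Test both targets on the same days, to balance daily variation.
3. Compare the two courtship fractions within each line, to separate preference from general eagerness, and follow up lines that move toward donor females.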